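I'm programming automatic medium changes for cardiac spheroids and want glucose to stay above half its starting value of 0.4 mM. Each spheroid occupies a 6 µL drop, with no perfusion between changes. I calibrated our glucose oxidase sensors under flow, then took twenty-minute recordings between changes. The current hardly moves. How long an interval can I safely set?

Hold off on choosing an interval, because a flat trace can conceal heavy glucose loss. Your sensor responds to enzyme-generated hydrogen peroxide, and retained peroxide can prop up the signal.

Find out first whether your rig is affected, since some hardly are. Add an enzyme-free, hydrogel-coated electrode to each drop and leave some drops without spheroids. If that electrode remains quiet over a full interval and the blanks read properly once shrinkage is considered, schedule from your calibration.

If you see considerable peroxide, record for hours while tracking volume, as twenty minutes is unlikely to resolve two decays. Also fill a drop with peroxide only, stop the pump, and measure its clearance constant, kP. Remove background from the spheroid traces, multiply by V(t)/V0, and fit a·exp(−kP·t) + c·exp(−kt).

Glucose then follows C(t) = 0.4 mM × exp(−kt) × V0/V(t). Change medium comfortably before this reaches 0.2 mM, which takes about 0.69/k when evaporation is slight. Use the full k, because the sensor consumes glucose too.

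Evidence for these reconstructions is thin, so assay a drop at your chosen interval.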